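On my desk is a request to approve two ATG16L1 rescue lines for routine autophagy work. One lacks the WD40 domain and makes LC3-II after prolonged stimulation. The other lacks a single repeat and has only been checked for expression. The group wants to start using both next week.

The usual approach accepts one stimulated endpoint and assumes smaller deletions are safer, which overrates both lines. One missing repeat breaks the propeller, nearly abolishing lipidation, and can prevent FIP200 binding although its site survives. Whole-domain loss is milder but can conceal hours of delay and poor basal turnover. Published results are mixed, so I will check ours against knockout and full-length controls. I will measure LC3-II with bafilomycin minus without at 0, 1, 3, 6 and 12 hours of starvation, then compare long-lived protein breakdown directly between unstimulated lines.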